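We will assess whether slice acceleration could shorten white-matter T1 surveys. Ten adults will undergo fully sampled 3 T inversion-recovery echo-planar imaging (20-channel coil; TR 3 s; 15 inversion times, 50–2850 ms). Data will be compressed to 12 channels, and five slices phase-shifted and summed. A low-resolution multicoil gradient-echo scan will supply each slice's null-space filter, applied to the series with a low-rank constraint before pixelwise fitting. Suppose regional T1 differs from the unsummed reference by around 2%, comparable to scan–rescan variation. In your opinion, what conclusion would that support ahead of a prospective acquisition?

My first question is whether one filter can serve images whose contrast changes so much with inversion time. The filter works on coil sensitivity patterns, which inversion does not alter. Imperfect calibration could leak bright signal into a slice near its null, but the comparison already spans all fifteen times, so leakage large enough to matter should have appeared in the fitted T1. The same holds for information lost through coil compression or the low-rank constraint.

Next I wonder what summing does besides mixing slices. It adds five independent noise samples, whereas simultaneous excitation collects only one, so the simulation is somewhat pessimistic about thermal noise. It also retains the single-slice radiofrequency history. Real multiband pulses and altered timing can change slice profiles and magnetisation transfer, which affects apparent white-matter T1. That could introduce a protocol offset, but it is unlikely to defeat slice separation.

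I would conclude that fivefold slice separation preserves regional white-matter T1 to about 2%, comparable to repeatability, with this coil and reconstruction. That justifies a prospective acquisition with a single-slice reference, which would establish the actual time saving and any offset from multiband excitation.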